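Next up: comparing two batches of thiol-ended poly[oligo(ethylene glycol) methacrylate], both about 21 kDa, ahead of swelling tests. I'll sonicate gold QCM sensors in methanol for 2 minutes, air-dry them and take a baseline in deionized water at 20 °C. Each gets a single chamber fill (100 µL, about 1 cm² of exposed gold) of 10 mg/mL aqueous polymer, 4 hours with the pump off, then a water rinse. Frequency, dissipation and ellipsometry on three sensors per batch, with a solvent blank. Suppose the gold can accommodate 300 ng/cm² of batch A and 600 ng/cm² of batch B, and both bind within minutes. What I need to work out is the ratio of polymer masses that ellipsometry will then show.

With the pump off, could one fill run short of polymer? 100 µL at 10 mg/mL supplies 1 mg, while the gold takes only 0.3 µg of A or 0.6 µg of B. That is roughly a 1,700-fold excess even for B, so the concentration barely changes. Transport is no limit either, because the first micrometre of solution holds enough to coat the surface, and diffusion replenishes it quickly. Both batches will saturate well within 4 hours, and the rinse will remove loose chains. Ellipsometry reports polymer mass without the coupled water that QCM includes, so it should show about 300 and 600 ng/cm², giving an A:B ratio of 1:2.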